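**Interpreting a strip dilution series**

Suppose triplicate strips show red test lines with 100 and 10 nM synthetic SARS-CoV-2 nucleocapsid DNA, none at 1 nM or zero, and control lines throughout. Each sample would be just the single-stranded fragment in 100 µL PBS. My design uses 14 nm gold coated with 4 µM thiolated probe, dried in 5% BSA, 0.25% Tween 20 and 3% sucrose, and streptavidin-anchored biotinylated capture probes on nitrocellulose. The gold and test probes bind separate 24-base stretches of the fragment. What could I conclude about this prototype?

Let's start with what separates our positive strips from the blank. Both have the same PBS, gold, blockers and capture probes, so only the fragment differs. Could gold sticking to streptavidin, or the probes pairing directly, produce the red line? Either would also happen at zero, where we see nothing. With separate binding sites, a target-bridged sandwich is the natural explanation.

Could the 1 nM negatives reflect failed release or flow? We have control lines throughout, so too little captured gold is much likelier. Our 100 µL contains 1 pmol at 10 nM and 0.1 pmol at 1 nM, a plausible range for unamplified 14 nm gold to fade from view.

We can conclude that the prototype detects this synthetic single-stranded DNA in PBS, with 10 nM the lowest concentration detected and a visual threshold apparently between 1 and 10 nM. Intermediate dilutions would narrow that, and unrelated and mismatched sequences would test specificity. This is a sound proof of concept in buffer. Since 1 pmol is about 6 × 10¹¹ copies, we would expect detection of viral RNA in swabs to need amplification and separate validation.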